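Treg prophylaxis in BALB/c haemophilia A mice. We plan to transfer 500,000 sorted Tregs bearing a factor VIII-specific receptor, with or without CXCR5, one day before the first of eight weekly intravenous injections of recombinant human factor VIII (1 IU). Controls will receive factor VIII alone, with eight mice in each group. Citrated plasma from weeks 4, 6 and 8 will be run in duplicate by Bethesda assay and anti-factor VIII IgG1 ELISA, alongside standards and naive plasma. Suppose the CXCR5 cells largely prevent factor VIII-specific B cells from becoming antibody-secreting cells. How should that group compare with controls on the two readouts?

Both readouts start with antibody-secreting cells, so fewer of those means less antibody entering plasma. Your mice are unprimed, so there are no established plasma cells to keep titres up.

Once in plasma, antibody could be tied up by injected factor VIII. However, 1 IU is only roughly 0.1–0.2 µg and largely clears within a day or two, so bleeding just before the next dose makes masking negligible. Citrate dilution affects all groups alike.

At detection, the ELISA leaves behind everything except IgG1, so a switch to IgG2a or IgG2b could resemble suppression. That switch would have to replace most of the response, although IgG1 is normally prominent in these mice and the block you propose reduces secretion across subclasses. The Bethesda assay also detects neutralising antibody of any class, so it would expose a switch that preserved inhibitors.

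I would expect the CXCR5 group to be well below controls on both readouts. Controls should develop rising IgG1 and inhibitor titres, with the gap clearest at weeks 6 and 8. Many treated mice should be near or below the Bethesda detection limit, though the more sensitive ELISA may still show some IgG1 above naive plasma.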